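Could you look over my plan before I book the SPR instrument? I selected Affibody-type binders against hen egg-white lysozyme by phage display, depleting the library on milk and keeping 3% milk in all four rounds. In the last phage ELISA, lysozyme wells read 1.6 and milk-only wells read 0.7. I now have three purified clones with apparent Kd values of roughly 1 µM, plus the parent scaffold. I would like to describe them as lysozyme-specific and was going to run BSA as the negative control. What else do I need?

Put purified bovine α-lactalbumin at the top of your list. This milk protein shares lysozyme's fold despite modest sequence identity and opposite net charge. Depleting and panning in milk does not ensure that clones recognising it are gone. A clone can bind it as tightly as lysozyme while ignoring BSA, so your current plan could pass a binder that makes no distinction. Your milk-only signal, approaching half the target signal, makes this test especially pressing.

1. List the proteins in every blocker you used, and check for other relatives by fold as well as sequence.
2. Compare lysozyme and milk-only ELISA wells for each round's saved phage. High background may reflect cross-reactive clones, although it cannot identify what they bind.
3. Test α-lactalbumin first, and record whether it is calcium-depleted, since that affects its conformation.
4. Titrate each clone identically over lysozyme and α-lactalbumin, in twofold steps from about 0.08 to 10 µM. Extend downward if responses saturate.
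5. Keep BSA as the unrelated control, using 10 µM binder. If you have a spare surface, add cytochrome c, which is positively charged like lysozyme.
6. Run the parent scaffold over the whole panel to establish whether binding was acquired.
7. Report Kd(α-lactalbumin)/Kd(lysozyme) for each clone, using the same orientation and fitting model. A ratio near one means no discrimination. Mark any Kd above 10 µM as approximate, and call the values apparent if the binders oligomerise or the surfaces are dense.

Binding to α-lactalbumin, with the unrelated proteins and parent negative, suggests a shared epitope. Binding to BSA or cytochrome c suggests stickiness. If selectivity is inadequate, consider changing blocker and counter-selecting with purified α-lactalbumin, then measure again.

The evidence on failed depletion is thin, and neither its frequency nor its cause is established. These titrations will tell you whether it affected your clones.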